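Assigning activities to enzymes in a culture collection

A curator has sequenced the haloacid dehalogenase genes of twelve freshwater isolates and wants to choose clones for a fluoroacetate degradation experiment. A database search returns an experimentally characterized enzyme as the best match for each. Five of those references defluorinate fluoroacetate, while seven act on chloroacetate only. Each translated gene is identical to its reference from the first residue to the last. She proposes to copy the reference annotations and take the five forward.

A hasty annotation can credit an enzyme with defluorination merely because it resembles a defluorinator. That error arises when an untested protein shares a clade, an active site, or a compact halide pocket with the reference but differs elsewhere, particularly near the C-terminus. Such proteins are better ranked, provisionally, by a classifier trained on complete sequences of assayed enzymes. Here, however, no residue differs. These are the very proteins that were characterized, so the curator can transfer the annotations as proposed.

1. Record each reference accession with its measured substrates and assay conditions. Annotate only those substrates, since cleaving fluoroacetate does not establish activity on more heavily fluorinated acids.
2. Clone the five complete coding sequences and express them. Include an empty vector and one of the seven dechlorinating enzymes as controls.
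3. Wash the cells twice in HEPES. Phosphate above 100 µM interferes with fluoride detection.
4. Incubate with 1 mM fluoroacetate for 24 hours at 37 °C, observing the precautions for this toxic substrate. Run chloroacetate reactions in parallel and measure dechlorination separately.
5. Pellet the cells and combine 200 µL of supernatant from each fluoroacetate reaction with 40 µL of reagent containing 400 µM xylenol orange, 250 µM zirconium, and 7.8 M HCl.
6. Read within 15 minutes against standards prepared in the same matrix. An A480/A540 ratio above 1.8 indicates more than 100 µM fluoride, and one below 1.2 is negative. Repeat intermediate readings or resolve them by ion chromatography.
7. Confirm the clones to be used with purified protein and ion chromatography.

These assays are routine checks that the preparations work. If an expected defluorinator acts on neither substrate, examine the construct, its expression, and its solubility first. The choice of five clones rests on direct measurements of identical proteins and needs no predictive model.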